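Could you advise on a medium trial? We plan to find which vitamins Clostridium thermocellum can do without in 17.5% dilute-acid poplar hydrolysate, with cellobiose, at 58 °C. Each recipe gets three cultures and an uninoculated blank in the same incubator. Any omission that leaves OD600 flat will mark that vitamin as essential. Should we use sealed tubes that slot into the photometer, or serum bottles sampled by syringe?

Most people would worry about heat darkening the medium, but your blanks share the incubator and cover that. I'm more concerned that your cells will be measured through a liquid that has its own colour.

A detector adds up everything that responds at its wavelength, so any change in the surrounding material gets credited to the target. Insect microscopists meet this when mapping the elastic protein resilin by its blue glow. Neighbouring cuticle glows blue too, and tends to be counted as resilin.

Your second contributor is the brown hydrolysate, and here the error is known to run downward. Cultures can remove colour that the blank retains. A recipe supporting modest growth could look barren, and you would call a dispensable vitamin essential.

Use the bottles, because you need samples to centrifuge. C. thermocellum can lighten this hydrolysate enough to read below zero against an incubated blank, so a flat line alone can't establish no growth. Just after inoculation and at each later time, read a mixed sample against water, spin it, and promptly read the supernatant at the same dilution and path length. Score growth when the difference rises beyond replicate noise. That subtraction should isolate the cells, but confirm it by counting before declaring any vitamin essential.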